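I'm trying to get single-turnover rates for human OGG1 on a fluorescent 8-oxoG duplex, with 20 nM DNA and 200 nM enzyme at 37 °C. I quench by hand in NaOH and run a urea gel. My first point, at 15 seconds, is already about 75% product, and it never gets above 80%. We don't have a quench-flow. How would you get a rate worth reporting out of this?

I would cool the reaction to 4 °C and report the rate at that temperature. At 37 °C, OGG1 removes 8-oxoG opposite C within seconds, too fast for hand sampling. The 80% plateau is normal and usually reflects unannealed or lesion-free DNA.

Work in the cold room with chilled solutions and tips, and set the buffer pH at that temperature. Run each point separately: add 10 µl of enzyme to 10 µl of DNA, then quench with 20 µl of 0.4 M NaOH from a second, preloaded pipette. With a metronome, you can manage 3, 6, 10, 15, 30, 60, 120 and 600 seconds. Heat at 90 °C for five minutes to cleave the abasic sites. Include a no-enzyme lane and a zero with NaOH added before enzyme to prove the quench works.

Fit three independent runs to a single exponential with a floating amplitude, aiming for at least two points below half the plateau. Repeat at 400 nM enzyme to check saturation, and go higher if the rate rises. Diluting the enzyme to slow things down would make the rate depend on binding.

If you need 37 °C, your present data support only a conservative lower limit of about 0.1 per second. For an actual value, or if the cold reaction still outruns you, borrow a day on a quench-flow.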